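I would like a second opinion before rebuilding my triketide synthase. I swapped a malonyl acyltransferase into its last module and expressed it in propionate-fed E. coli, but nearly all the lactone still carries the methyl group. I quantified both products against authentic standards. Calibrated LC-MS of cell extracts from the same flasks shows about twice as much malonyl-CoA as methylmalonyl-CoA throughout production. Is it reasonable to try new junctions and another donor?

Yes, go ahead with the rebuild. Excess methyl product misleads when propionate feeding leaves malonyl-CoA heavily outnumbered, and then you would add MatC, MatB and malonate before deciding anything. Your extracts show that malonyl-CoA is already the more abundant extender while product is being made, so a shortage cannot explain this outcome.

The module as built favours methylmalonyl incorporation. Make the junction variants and the second donor swap, culture them beside the current construct under your existing conditions, and choose by desmethyl titre and molar product ratio.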